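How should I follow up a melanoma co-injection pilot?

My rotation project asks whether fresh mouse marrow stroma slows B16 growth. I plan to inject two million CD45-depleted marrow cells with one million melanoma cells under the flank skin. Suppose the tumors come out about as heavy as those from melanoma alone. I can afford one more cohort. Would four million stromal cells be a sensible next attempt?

Go down to 10⁵, keeping your million melanoma cells. In this model, more stroma gives less suppression. One per ten tumor cells yields smaller tumors, one per one barely helps, and your two per one resembles melanoma alone, so doubling again moves away from the working dose. Findings vary from lab to lab, so make that cohort a check: 10⁵ stromal cells, 2 × 10⁶ from the same preparation, and none. Weigh at roughly two weeks. If the 10⁵ group has smaller tumors than both others, adopt that dose.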